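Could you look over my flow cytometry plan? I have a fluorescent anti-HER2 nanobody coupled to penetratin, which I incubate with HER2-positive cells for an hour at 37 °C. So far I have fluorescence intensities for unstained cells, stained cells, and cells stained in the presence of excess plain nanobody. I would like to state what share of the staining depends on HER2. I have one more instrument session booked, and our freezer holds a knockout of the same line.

Thaw the knockout and stain it both with and without competitor. Plain nanobody can displace some receptor-independent binding of a penetratin conjugate, so the fluorescence lost on competition may exceed the true HER2 signal. You cannot quote it as a minimum.

1. Prepare parental and knockout tubes, each with and without competitor. Keep cell numbers, concentrations, incubation and detector settings identical.
2. Include the same tubes for fluorescent nanobody lacking penetratin. Expect nearly complete competition and little knockout staining.
3. Record mean fluorescence of live single cells on a linear scale, subtracting each line's autofluorescence. At 37 °C this includes internalized probe, which a cold acid wash of parallel tubes helps distinguish.
4. Subtract the knockout's loss of fluorescence from the parental loss. Divide by uncompeted parental fluorescence to get your share, propagating all four errors.
5. Check that the competed tubes agree. If parental cells stay brighter, titrate competitor on both lines and treat the share as approximate.

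This adjustment is reasoned rather than validated. Your knockout pair will show whether you need it.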